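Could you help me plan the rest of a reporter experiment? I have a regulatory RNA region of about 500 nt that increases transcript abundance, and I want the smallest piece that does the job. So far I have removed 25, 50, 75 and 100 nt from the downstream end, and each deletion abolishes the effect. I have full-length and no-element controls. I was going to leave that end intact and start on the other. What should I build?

Build deeper deletions at the same end first. Your four constructs may lack something essential, but they may instead all carry a piece of an unnecessary structure that interferes with the working part. Removing the rest of that structure could bring activity back.

1. Obtain a predicted or probed secondary structure, and mark where each domain begins and ends.

2. Design cuts that discard whole domains. Put several endpoints 5–10 nt apart just past each domain's inner edge, meaning the edge farther from the end you are trimming. Simply cutting in unpaired sequence is not enough. If the structure is unreliable, cut every 20–25 nt across the region, continuing through failures.

3. Score each construct as (construct − no element)/(full length − no element). Use the scatter in your controls to set the pass mark.

4. Make the shortest construct that repeatedly passes your provisional boundary, even if several longer ones fail. Passing neighbors strengthen the call. A pass shows that the deleted sequence is dispensable in that context, whereas a failure has several possible causes. Stop when deeper cuts, including one that drops the next whole domain, all fail.

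5. Repeat at the upstream end, and test both trims together in case the ends compensate for one another.

6. Verify the mechanism. If the element blocks a decay pathway, inhibiting that pathway should raise the no-element RNA and leave the protected RNA unchanged.

7. Now mutate inside the core. Accompany deletions with same-length scrambled replacements and versions padded at either end, because rescue reveals a length or spacing requirement.

8. Compare the core with the full region at another site, and keep flanking sequence when relocating it.

Support for this kind of recovery is thin, and its mechanism is unsettled. Step 2 tests for it directly. If activity never reappears, leave the downstream end intact as you intended.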